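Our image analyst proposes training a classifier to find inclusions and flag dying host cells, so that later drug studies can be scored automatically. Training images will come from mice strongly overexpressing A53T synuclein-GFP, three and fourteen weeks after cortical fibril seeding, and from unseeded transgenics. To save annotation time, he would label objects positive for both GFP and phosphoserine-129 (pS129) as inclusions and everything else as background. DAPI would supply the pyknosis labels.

Give each candidate separate labels for GFP morphology, pS129, nuclear shape and host cell before training anything. A small set of inclusions in this cortex can lack pS129, often in pyknotic cells, and calling them background may teach the classifier to overlook deaths in every later drug study.

Have annotators outline intense, compact GFP with pS129 switched off, using thresholds from the unseeded animals. Add the remaining labels afterwards and compare each mouse's pyknotic fraction under both definitions. Where they diverge, examine the negatives for engulfment and for binding of an amyloid dye spectrally clear of GFP and DAPI. If unengulfed, dye-binding objects raise the estimate, try GFP morphology as the training target. Keep unconfirmed objects in their own class.

Host labels need NeuN, GFAP and Iba1. By fourteen weeks roughly nine inclusions in ten are astrocytic, and non-neuronal hosts far outlast neurons, so a pooled output can conceal neuronal loss.

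Hold off on training until the labels support both estimates for each cell type and time.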